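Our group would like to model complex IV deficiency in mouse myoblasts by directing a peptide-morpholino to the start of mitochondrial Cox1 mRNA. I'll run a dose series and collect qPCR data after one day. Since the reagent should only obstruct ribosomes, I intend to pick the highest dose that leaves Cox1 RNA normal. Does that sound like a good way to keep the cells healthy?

That rule could reject every effective dose. In a human cell line, blocking the COX1 5′ end also removes much of the message quickly, while other mitochondrial transcripts initially hold. This isn't established for myoblasts, so look for it.

Titrate from 2 µM conjugate with 2 µM Endo-Porter. Include peptide alone and an internal-site conjugate matched to the mouse transcript, keeping Endo-Porter equal. At 24 hours, assess synthesis using [35S]methionine plus emetine, and confirm that your internal control leaves it intact. Separately, run RT-qPCR on DNase-treated RNA, avoiding the binding sites and using nuclear and untargeted mitochondrial references. If those other mitochondrial RNAs decline, investigate toxicity and mitochondrial DNA.

These assays reveal selective loss but cannot say whether it stems from the translation block or from binding at that end. Labs have had mixed outcomes with ribosome inhibitors, so try thiamphenicol on your myoblasts, with and without conjugate, before trusting it as a control. Steady RNA under the drug needn't mean your morpholino is misbehaving.

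Choose the lowest dose that selectively stops Cox1 synthesis, even if its message falls too.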